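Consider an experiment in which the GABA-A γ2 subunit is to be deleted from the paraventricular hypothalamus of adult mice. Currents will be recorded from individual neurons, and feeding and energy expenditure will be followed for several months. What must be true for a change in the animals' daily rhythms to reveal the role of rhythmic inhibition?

Roughly, a nucleus's output equals neuron number multiplied by average output per neuron. Recordings sample only the second factor, so inferring altered signaling requires the first to stay fixed. Adult γ2 deletion breaks that requirement, causing apoptosis by eight weeks and tissue loss by twelve. Isolating rhythm further requires preserving inhibition while removing its cycle. Therefore, replace γ2 in adults with a constitutive copy and verify constant, near-native protein. Count neurons and stain for cleaved caspase-3 at recording and at the endpoint, and infer signaling only when both match injected controls.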